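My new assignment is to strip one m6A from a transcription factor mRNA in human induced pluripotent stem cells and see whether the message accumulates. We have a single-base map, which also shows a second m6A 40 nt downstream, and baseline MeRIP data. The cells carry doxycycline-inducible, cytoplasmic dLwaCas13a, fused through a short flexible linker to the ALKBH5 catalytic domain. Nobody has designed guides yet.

My instinct is to leave the adenosine unpaired, as ALKBH5 prefers single strands. But this fusion works with guides covering the base and can do nothing from just 3 nt away. Why is unknown. Offsets borrowed from dCas13b editors could leave me with an untouched site and a false negative.

So I will number the A as 0, check that −14 to +13 is unique, and use its reverse complement as my 28-nt spacer. Two shifted windows, both containing 0, will compete with it. The boundary is thinly documented, so I will check it with one flanking guide, which I expect to fail.

After about 24 hours of induction, I will run SELECT at each m6A separately, since MeRIP would pool them and understate editing. I need 2^(−ΔΔCt), normalised to an unmethylated position on this mRNA and to uninduced cells. Values above 1 indicate demethylation, probably partial.

Any accumulation must exceed what I see with a non-targeting guide and with my best guide plus inactive H204A, because covering the site could itself obstruct readers.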